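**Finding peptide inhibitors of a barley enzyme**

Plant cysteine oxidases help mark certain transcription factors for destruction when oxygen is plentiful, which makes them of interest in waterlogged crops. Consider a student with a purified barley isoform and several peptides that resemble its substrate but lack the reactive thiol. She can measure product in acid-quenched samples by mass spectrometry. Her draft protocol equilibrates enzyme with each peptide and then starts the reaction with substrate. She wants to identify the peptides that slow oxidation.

The order of mixing can decide the answer. Although preincubation normally helps reveal slow binders, unreactive mimics can leave Arabidopsis PCO4 several times more active, enough to disguise inhibition as activation. The proposed cause is a more active conformation that persists after substrate displaces the mimic. Enzyme held in vehicle undergoes no such change and offers no correction.

The student should therefore prepare separate double-strength enzyme and substrate mixes, placing the candidate with the substrate. In a parallel condition, she should place it with the enzyme. Each arrangement needs vehicle and unrelated-peptide controls. After six minutes at 25 °C, she combines equal volumes, measures the linear rates, and calculates R = candidate rate / vehicle rate.

Inhibitors are identified from simultaneous addition, where R must fall below one by more than control scatter, and are confirmed by dose-response in that order. A larger R after preincubation suggests priming, while a smaller one suggests slow inhibition.

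Evidence from one enzyme may not extend to barley. She should try both orders on a few candidates first, and may keep preincubation if they agree.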